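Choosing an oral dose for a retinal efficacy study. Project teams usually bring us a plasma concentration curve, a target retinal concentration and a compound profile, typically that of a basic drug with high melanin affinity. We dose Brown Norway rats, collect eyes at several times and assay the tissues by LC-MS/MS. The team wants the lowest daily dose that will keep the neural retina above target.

The dose estimate depends most on clean retina. Fresh or frozen dissection leaves drug-rich retinal pigment epithelium (RPE) attached. Measured/true concentration equals 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio. With f = 0.02 and R = 100, you would recommend about a third of the necessary dose.

1. Select the extraction solvent first, because bound drug resists extraction. Incubate 1 µM drug with 1 mg/mL melanin for two hours, centrifuge, and measure recovery from the pellet. Try 4:1 ethanol:water with and without 100 mM ammonium hydroxide.
2. Sample fluids immediately after euthanasia, with the eye in place to prevent collapse. Take about 10 µL of aqueous through the cornea with a 30G syringe. Make a 20G puncture 2 mm behind the limbus and draw about 6 µL of vitreous with a pulled, broken-tipped capillary. Freeze both.
3. **Enucleate, trim, and immerse in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature.** This firms the layers for separation. Less time leaves them soft, and more leaves them brittle.
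4. Blot, cut around the limbus, and remove cornea, iris-ciliary body and lens. Quarter the cup and clear remaining vitreous to expose the retina.
5. Release the retina at the optic nerve and ora serrata. Remove pigment specks and discard badly contaminated pieces. Peel off RPE-choroid, excluding the pigmented ciliary remnants, and weigh each tissue.
6. Verify separation by histology, because absorbance only detects about 1% contamination or more.
7. Validate each drug and strain, as experience is narrow. Compare fixed and fresh fellow eyes using pooled retina, RPE-choroid and sclera. Calculate 100 × fixed/fresh concentration, judging noise from left-right fluid differences. Pigmented eyes usually lose little, but pooling can hide retinal loss or redistribution.
8. If kinetics are linear, multiply the tested dose by target/measured steady-state retinal trough concentration.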